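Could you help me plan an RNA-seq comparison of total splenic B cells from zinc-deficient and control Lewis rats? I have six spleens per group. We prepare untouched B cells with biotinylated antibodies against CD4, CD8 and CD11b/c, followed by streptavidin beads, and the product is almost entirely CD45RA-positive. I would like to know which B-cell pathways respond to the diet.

Change the cocktail before making libraries. Unlike their mouse counterparts, most rat marginal zone B cells carry CD4, nearly half at T-cell levels. Your beads could remove half or more of them while sparing follicular cells, so even a pure product would underrepresent their transcripts. Replace anti-CD4 with anti-CD3 or anti-TCRαβ, keeping anti-CD11b/c. This loss is predicted from staining, so check it by dividing output count by input count separately for marginal zone (CD45RA-positive, HIS57-bright) and follicular cells. Sequence once the two recoveries are similar.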